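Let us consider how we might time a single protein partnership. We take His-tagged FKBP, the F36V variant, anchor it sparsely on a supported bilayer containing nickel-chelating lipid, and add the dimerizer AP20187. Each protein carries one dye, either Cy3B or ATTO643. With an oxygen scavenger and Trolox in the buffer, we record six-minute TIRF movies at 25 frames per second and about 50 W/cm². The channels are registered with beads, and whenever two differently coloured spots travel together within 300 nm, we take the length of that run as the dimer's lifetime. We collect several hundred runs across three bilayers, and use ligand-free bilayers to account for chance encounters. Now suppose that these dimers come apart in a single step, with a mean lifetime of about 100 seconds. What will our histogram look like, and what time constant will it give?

Single-step dissociation gives exponentially distributed lifetimes, but your runs end at the first event that removes either spot. The observed rate is therefore the dissociation rate plus both bleaching rates plus the rate of losing the track. Co-tracking gives lifetimes directly when partnerships are brief compared with those losses, and yours lasts 2,500 frames on average.

Bleaching is the first concern. At 50 W/cm², each dye is excited very roughly 70,000–90,000 times per second, so it must survive several million cycles to report one average dimer. The scavenger and Trolox help, but survival of tens of seconds to perhaps a couple of minutes is a reasonable rough expectation. To keep the error within 10%, each dye would need to last about 30 minutes. If each lasts 60 seconds, the observed rate is 1/100 + 1/60 + 1/60 per second, giving about 23 seconds.

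Your molecules also move. At roughly 1 µm²/s, a dimer wanders about 20 µm in 100 seconds, so some will leave the field, while blinking and crossing tracks will break other runs. These losses shorten the result further. The ligand-free bilayers account for chance encounters but reveal none of this.

You should expect a roughly exponential histogram, perhaps with an initial spike of chance encounters, and a time constant well below 100 seconds, probably around 10–30 seconds as a rough estimate. It will look convincingly like single-step dissociation while mostly measuring bleaching and track loss.

To recover the lifetime, use short exposures separated by varied dark intervals, with density low enough to link tracks, and separate the loss per exposure from the loss per second. Measure a permanently linked two-colour construct under identical conditions and subtract its loss rate. Treat field exits and movie endings as censored, and look for true separations in which both spots remain visible.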